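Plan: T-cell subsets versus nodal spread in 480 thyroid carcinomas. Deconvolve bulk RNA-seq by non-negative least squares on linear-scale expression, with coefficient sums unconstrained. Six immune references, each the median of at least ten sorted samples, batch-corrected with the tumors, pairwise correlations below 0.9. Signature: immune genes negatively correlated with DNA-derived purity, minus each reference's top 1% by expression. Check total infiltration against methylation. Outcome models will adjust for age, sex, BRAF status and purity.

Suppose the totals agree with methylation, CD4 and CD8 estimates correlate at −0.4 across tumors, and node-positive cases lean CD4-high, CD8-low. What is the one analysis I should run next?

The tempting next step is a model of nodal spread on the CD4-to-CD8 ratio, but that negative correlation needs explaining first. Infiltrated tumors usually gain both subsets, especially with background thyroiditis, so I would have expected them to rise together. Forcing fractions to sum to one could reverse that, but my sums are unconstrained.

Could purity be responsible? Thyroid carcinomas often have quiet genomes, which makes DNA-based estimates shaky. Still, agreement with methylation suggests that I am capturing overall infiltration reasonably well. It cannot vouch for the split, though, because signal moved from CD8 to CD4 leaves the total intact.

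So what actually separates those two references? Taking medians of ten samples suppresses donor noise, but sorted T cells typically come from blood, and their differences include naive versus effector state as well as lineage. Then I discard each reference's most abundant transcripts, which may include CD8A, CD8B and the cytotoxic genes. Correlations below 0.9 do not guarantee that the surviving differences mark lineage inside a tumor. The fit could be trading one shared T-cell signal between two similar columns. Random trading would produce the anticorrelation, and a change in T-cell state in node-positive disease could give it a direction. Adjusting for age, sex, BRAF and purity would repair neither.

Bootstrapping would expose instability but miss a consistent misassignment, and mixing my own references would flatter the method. What do real tumors contain that such mixtures would lack? For one thing, they can express a signature gene far above anything in the sorted cells, and a filter based on the references would let it through. On a linear scale, its squared residual could outweigh hundreds of ordinary genes. The cheapest way to reduce that residual may be to move signal between the two most similar columns, raising one subset and lowering the other while barely changing the total. So there is a real risk that a handful of genes produce both the −0.4 and the nodal pattern.

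My next analysis is a refit without them. I will take the highest-expressed signature gene from each tumor, drop that whole set from the tumor and reference matrices, and fit again, repeating until the correlation rises above a working cutoff such as −0.3. Because I stop on that number, I cannot present it as biology, and I will report it with the original value and the removed genes. If few genes are lost and lineage markers remain, I will test nodal spread on the new estimates. Otherwise I will report combined T cells.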